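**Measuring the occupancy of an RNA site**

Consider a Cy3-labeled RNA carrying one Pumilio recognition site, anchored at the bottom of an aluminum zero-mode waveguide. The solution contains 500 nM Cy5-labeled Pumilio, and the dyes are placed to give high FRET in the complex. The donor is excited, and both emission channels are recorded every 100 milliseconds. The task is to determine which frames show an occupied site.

At this concentration, labeled protein is liable to stick to the waveguide. It adds acceptor light even under donor-only excitation, so thresholding FRET efficiency counts empty RNA as occupied. Only true binding also dims the donor. Therefore, score each frame as M = A × (D − D0)², where A and D are corrected acceptor and donor intensities, and D0 is the median of that molecule's unbound donor plateau. Exclude donor blinks and bleaching. Because wells differ in brightness, choose one threshold per trace, between baseline and clear events, and classify frames above it as bound.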